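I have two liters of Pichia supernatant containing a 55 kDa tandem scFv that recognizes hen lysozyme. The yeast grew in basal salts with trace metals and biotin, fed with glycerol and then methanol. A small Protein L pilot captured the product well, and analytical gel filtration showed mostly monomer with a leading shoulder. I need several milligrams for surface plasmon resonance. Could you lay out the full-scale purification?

Make a narrow monomer cut during size exclusion, because even a little dimer can bind an antigen-coated chip avidly and make dissociation look too slow. Protein L capture followed by that sizing step should be all you need.

More cleanup is warranted when a fragment comes from bovine plasma or serum-containing medium. Protein L eluates can then carry bovine IgG, albumin bound to product, and kappa chains that elute alongside the monomer, and you would use Protein G to subtract the IgG. Your yeast grew in a defined salts medium without any bovine protein, so follow the ordinary procedure.

1. Centrifuge the supernatant, exchange it into phosphate-buffered saline at pH 7.2 and filter it. Fermentation salts can precipitate as the pH rises, so make sure the load is clear.
2. Apply it to Protein L, scaling the resin volume from your pilot. Check the flow-through for product in case you have exceeded the capacity.
3. Wash to a steady baseline, then elute with acid into tubes that already contain neutralizing buffer.
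4. Concentrate the eluate gently, spin out any precipitate and inject it onto Superdex 200 equilibrated in your assay buffer. Keep the injection to about 2% of the column volume or less.
5. Analyze fractions across the peak with and without reducing agent. Look for intact product near 55 kDa, smaller pieces from proteolysis and any slower smear suggesting glycosylation.
6. Pool intact monomer from the middle of the peak, giving up the fractions next to the leading shoulder.
7. Determine the concentration by absorbance at 280 nm. Shortly before measuring kinetics, rerun an aliquot on the analytical column to confirm that dimer has not formed during storage.

If that aliquot remains monomeric, the preparation is ready for the chip.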